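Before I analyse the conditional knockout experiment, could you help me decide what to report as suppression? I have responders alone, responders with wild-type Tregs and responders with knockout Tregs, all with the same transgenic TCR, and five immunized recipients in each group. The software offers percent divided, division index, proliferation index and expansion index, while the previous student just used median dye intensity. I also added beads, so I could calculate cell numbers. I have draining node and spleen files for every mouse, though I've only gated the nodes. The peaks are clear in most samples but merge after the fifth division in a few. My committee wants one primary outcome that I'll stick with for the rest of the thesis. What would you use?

I'd use the absolute number of responders in draining node plus spleen, calculated from your beads, so gate the spleens first. Tregs can limit division, survival and accumulation, and cell number captures the net result. It also doesn't depend on resolving peaks, so it will still work in later experiments where the dye has run out. The node alone can mislead because antigen-specific Tregs may hold divided responders there while control cells leave, giving higher counts and greater dye dilution despite suppression.

Gate live, single responders, excluding Tregs by a marker other than the dye. Divide responder events by bead events, multiply by beads added, and correct for the fraction of each organ you stained. Plot every mouse and analyse log totals by one-way ANOVA, with knockout versus wild-type Tregs as the planned main comparison and wild-type versus no Tregs confirming that the assay worked. Report the fold difference with its confidence interval, and add experiment as a blocking factor when you pool repeats. For percent suppression, use 100 × (1 − count / geometric mean count without Tregs), but keep the statistics on the log counts.

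The dye measurements then help explain the result, though all miss cells that have left:

- Division index is the best secondary outcome, since it averages divisions over all inferred starting cells. Fix the undivided peak position and pool generations five and above in every sample, accepting some bias.
- Percent divided reflects entry into division but saturates after strong immunization.
- Proliferation index covers only cells that divided, so it misses those held back entirely.
- Expansion index infers growth without accounting for death or migration.
- Median intensity is dominated by the most expanded cells and varies with labelling, so I'd use it only for comparison with the previous student's data.

The weakness of counts is their sensitivity to injection and tissue recovery. If your records show those were unreliable, division index is the better primary, read alongside the spleen profiles, but put that decision in writing before comparing groups.

Show each site separately too. More responders in the node with fewer in the spleen suggests retention, whereas a fall in both supports suppression. The total still misses cells in tissues, so before fixing a harvest day for the thesis, compare days three, four and five, including the immunization site if feasible.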